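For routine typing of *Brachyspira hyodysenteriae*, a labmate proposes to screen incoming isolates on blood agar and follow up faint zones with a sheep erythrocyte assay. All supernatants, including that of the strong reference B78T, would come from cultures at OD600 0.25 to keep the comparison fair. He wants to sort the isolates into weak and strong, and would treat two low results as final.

Matching the densities is sound, but stopping at 0.25 leaves the job unfinished. An isolate can score low in both of his tests and nevertheless lyse as much as B78T at OD600 0.55. His scheme cannot tell it from one that remains weak.

Before any weak result becomes final, he should assay supernatant taken at OD600 0.55 ± 0.05, alongside B78T and an established weak isolate at that same density. This applies particularly outside the European weak subclade. Approve the routine with that step added and both readings kept on file.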